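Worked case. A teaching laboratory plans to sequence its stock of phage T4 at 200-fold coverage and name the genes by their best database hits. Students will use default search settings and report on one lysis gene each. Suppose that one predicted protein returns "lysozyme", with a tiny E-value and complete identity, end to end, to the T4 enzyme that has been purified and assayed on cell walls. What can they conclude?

Random sequencing errors are of little concern at this depth.

Taking a function from a search result can mislead, because the score vouches for likeness alone. The trouble arises when an untested name stands between the query and any experimental evidence. Thus phrog_800 is labelled "terminase small subunit" in PHROG's September 2021 release, yet is probably a deoxynucleoside kinase. In Kuttervirus, a separate terminase pair, neighbouring nucleotide metabolism genes and kinase structural matches outweigh even a strong family hit.

In the present case there is no untested name in between. The students' sequence is that of the very protein whose activity was measured, so nothing is being inferred from a family's title. They can conclude that the gene encodes T4 lysozyme, and should enter the best hit's name, citing the characterised enzyme as their evidence.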